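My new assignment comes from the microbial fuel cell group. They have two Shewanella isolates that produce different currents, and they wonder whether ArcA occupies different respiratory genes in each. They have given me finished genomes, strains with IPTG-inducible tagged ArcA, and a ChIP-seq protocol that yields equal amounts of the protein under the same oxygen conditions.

What would an absent peak mean here? Identical culture conditions can leave one isolate with around five times the phosphorylated fraction of the other, however well total ArcA matches. The lower isolate might lose promoter peaks, while the higher might lack sites favored by unphosphorylated protein. A longer list therefore need not mean more active ArcA.

The essential change is to sequence each isolate at both a low IPTG dose that restores regulation and roughly four times that dose. Extra protein may rescue sites in one while merely raising background in the other. I need replicates, untagged and uninduced controls, and blots confirming the increase. I also need Phos-tag measurements from chilled, unboiled samples of all four conditions, dividing the shifted band by the sum of both bands.

Anything clearing common cutoffs in both isolates, at whichever dose, is shared. Then I will plot enrichment for individual sites, in separate promoter and non-promoter panels, and read the dose trends against phosphorylation.

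Findings elsewhere are inconsistent, so I should verify ArcA's response by disabling its kinase in the more phosphorylated isolate.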